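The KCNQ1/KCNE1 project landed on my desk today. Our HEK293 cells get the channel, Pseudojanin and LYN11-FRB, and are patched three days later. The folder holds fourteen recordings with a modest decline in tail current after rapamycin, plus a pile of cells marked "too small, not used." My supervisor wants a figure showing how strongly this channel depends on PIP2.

Those rejected cells may be the result. Pseudojanin needs no rapamycin to be active, and with its anchor it can remove nearly all of this current beforehand. Keeping only healthy currents would select the least affected cells, and scaling each to its own start would hide the loss.

What I'm missing is a group with catalytically dead Pseudojanin plus anchor. I'll transfect it alongside the active pair, the channel alone, and the channel with unanchored Pseudojanin. I'll take 10–25 fluorescent cells from each, whatever their amplitude, and record drug-free at two minutes after break-in.

Next I'll convert end-of-pulse and peak tail currents to pA/pF. For each voltage, 1 − (test mean / dead-control mean) gives me basal inhibition. Some groups recruit phosphatases successfully with KCNQ channels, so I need this number before assuming trouble.

With equal baselines, I can plot rapamycin ratios against time-matched dead controls. With a depressed baseline, that loss leads the figure, and the fourteen recordings describe only leftover current. If too little remains for acute depletion, I'll consider a voltage-sensitive phosphatase.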